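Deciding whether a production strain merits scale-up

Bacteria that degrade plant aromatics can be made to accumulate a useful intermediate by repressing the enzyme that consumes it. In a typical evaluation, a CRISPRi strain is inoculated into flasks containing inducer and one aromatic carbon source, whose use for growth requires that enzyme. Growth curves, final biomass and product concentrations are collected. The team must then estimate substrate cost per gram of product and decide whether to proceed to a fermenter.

Such yields come from whichever cells grew out under repression, possibly those with the weakest knockdown. The resulting cost estimate may therefore be too high. Before deciding, repeat the flasks, withholding inducer until ln(OD) first rises linearly on the aromatic. Make sure log2(plateau OD / induction OD), blank-corrected, exceeds three, so that existing enzyme can dilute away. This can nearly halve the minimum growth rate and give more product with less biomass. Because support across targets is thin, run both schedules together and calculate costs from the better measured yield.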